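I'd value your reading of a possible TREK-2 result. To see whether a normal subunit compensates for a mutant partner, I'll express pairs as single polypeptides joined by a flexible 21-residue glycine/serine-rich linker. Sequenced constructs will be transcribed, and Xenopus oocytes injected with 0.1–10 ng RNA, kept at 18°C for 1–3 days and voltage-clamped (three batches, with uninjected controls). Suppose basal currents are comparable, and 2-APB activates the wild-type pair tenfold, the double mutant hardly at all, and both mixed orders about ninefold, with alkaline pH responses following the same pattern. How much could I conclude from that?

TREK-2 is a dimer, so each linked pair should fold into one channel of defined composition. That makes me wonder whether cleaved linkers could let wild-type subunits regroup and mimic compensation. But even complete cleavage with random reassembly would make only a quarter of the channels fully wild type. With comparable basal currents, and only those channels responding, you'd get roughly 0.25 × 10 + 0.75 × 1, or just over threefold activation. Ninefold would require nearly 90% of the basal current to come from wild-type pairs. That's implausible, particularly since glycine/serine linkers are usually stable, and agreement between the two orders argues against preferential use of the leading subunit.

So I'd take the result as it reads. One wild-type subunit is enough to give a nearly normal 2-APB response, from either position, and the mutation is functionally recessive within the dimer. The matching pH pattern shows that compensation extends to a second stimulus. I wouldn't make anything of nine versus ten unless the gap exceeds your scatter between batches.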